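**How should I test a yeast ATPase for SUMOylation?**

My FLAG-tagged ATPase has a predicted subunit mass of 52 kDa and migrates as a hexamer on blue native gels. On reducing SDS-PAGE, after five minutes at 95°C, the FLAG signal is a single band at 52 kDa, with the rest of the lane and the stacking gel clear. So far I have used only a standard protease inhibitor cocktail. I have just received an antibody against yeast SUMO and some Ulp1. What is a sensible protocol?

**Best answer**

An ordinary immunoprecipitation and Western blot will suit this protein.

Oligomers need extra treatment when they remain assembled on the reducing SDS gel itself. Such bands can conceal SUMO while still reacting with other antibodies, and the remedy is prolonged incubation in 2× SDS loading buffer to free the subunits. Your protein already runs entirely at 52 kDa, so the hexamer falls apart during normal preparation. Keep your five-minute heating step.

1. Grow the tagged strain alongside an untagged control. Include a sample containing a known SUMO conjugate to show that detection works.
2. Lyse quickly in the cold with your inhibitors plus fresh NEM, typically 20 mM. This is the change that matters most, since standard cocktails do not reliably stop SUMO proteases and conjugates can vanish during lysis. Leave DTT out of this buffer because it consumes NEM.
3. Capture the protein on anti-FLAG beads and wash thoroughly, keeping NEM present.
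4. Set aside two portions of beads for the specificity test. Wash them into NEM-free protease buffer containing a little DTT, then incubate one with Ulp1 and the other with buffer alone.
5. Elute all samples in reducing loading buffer, heat as you normally do, and run duplicate gels.
6. Probe one membrane for FLAG and the other for SUMO. Take a long FLAG exposure too, as the modified form is often a small minority.
7. Look near 67–72 kDa for a singly modified subunit, and in further steps of about 15–20 kDa for additional SUMOs.

A convincing band reacts with both antibodies, is missing from the untagged strain and is removed by Ulp1. A band that reacts only for SUMO could belong to a binding partner. If you recover plenty of ATPase and the positive control works but no shifted band appears, report that SUMOylation was not detected under those growth conditions.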